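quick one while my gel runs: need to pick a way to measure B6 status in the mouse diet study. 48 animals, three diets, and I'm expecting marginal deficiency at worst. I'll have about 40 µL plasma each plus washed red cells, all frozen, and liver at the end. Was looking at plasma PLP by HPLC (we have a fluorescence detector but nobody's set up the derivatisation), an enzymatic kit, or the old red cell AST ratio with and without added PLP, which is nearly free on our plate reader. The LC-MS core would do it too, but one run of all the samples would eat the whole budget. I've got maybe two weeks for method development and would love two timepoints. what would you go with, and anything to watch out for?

I'd go with plasma PLP by HPLC, since it picks up marginal deficiency and makes two timepoints affordable.

- Try precolumn semicarbazide derivatisation, perchloric acid precipitation and a C18 column. Follow one published protocol throughout, since fluorescence depends strongly on pH.
- Aim for 15 µL plasma per assay, leaving enough to repeat. Check linearity and spike recovery on spare plasma first.
- Protect samples from light, thaw on ice, and mix diets across batches with a pooled control.
- Match fasting times between bleeds, and snap freeze the liver for confirmatory PLP.

If it isn't working by day ten, switch to the kit, provided its sample volume fits. The AST ratio is worth adding as cheap supporting evidence, but alone it could miss a mild deficiency. Preincubate both arms, with and without PLP, before adding substrate, since incomplete activation makes the ratio read low. Use a quick time course to find where activation levels off.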